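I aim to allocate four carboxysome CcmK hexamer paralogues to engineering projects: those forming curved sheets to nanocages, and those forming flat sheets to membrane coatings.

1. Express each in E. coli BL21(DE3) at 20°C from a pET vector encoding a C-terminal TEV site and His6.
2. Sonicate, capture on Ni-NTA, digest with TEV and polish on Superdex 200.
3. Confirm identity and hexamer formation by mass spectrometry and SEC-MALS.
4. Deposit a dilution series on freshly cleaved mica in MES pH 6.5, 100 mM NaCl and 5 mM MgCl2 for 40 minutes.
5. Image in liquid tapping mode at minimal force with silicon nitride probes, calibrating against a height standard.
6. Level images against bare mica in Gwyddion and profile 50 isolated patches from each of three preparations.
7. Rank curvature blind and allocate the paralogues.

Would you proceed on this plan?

The allocation assumes that the shape of a patch on mica reveals the shape that its protein prefers to build.

The preparation gives little cause for concern. A C-terminal tag could disturb packing, but it is cleaved, and the short TEV remnant is common to all four proteins. Mass spectrometry and SEC-MALS should expose incomplete cleavage or incorrect oligomers. Imaging in liquid avoids drying, minimal force limits compression, and levelling against bare mica avoids subtracting real curvature. The dilution series and use of isolated patches reduce the risk of buckling through crowding.

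The harder problem arises during the 40 minutes of deposition. A free hexamer meets a rigid, atomically flat, negatively charged surface, with magnesium helping it adhere. It probably settles on a preferred face and meets neighbours already held in the same plane. Each added hexamer gains adhesion by lying flat, which may outweigh a weak preference for tilted contacts. A paralogue that curves in solution could therefore grow as a flat sheet, while any closed assemblies might collapse or fail to attach. Conversely, a dome could reflect weak adhesion or strain in a lattice growing on the surface. Because paralogues differ in surface charge, these effects need not be equal and could reorder the ranking. Fifty patches from three preparations would reproduce that bias faithfully.

This matters most for nanocages, which must bend and close without a support. Flat growth on mica is more relevant to coatings, although assigning every flat paralogue to that project could discard the best cage candidate.

There is thus a substantial risk that the ranking reflects interaction with mica as much as intrinsic curvature. It is fairly certain that these images alone cannot separate the two, though the ranking might still prove right. Proceed with one addition before allocation: assemble each paralogue in solution in the same buffer, across a range of concentrations, and examine it by cryo-electron microscopy in unsupported ice. Assign paralogues to nanocages only where curvature appears there.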